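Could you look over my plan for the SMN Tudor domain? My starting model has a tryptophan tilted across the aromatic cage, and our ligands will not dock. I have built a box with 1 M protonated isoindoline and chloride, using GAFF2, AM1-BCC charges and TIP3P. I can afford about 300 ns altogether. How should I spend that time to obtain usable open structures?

Spend a little on testing whether the isoindoline mixes. In this model it can π-stack despite being a cation, so your cage may see much less than 1 M.

1. Run a short pilot unchanged. Long-lived stacks and a pronounced 3.5–6 Å peak in the ring-centre radial distribution signal aggregation. Its extent is poorly documented, so your own check matters.
2. If you find it, anchor an uncharged dummy in the middle of each aromatic ring. Assign dummy pairs Rmin = 12 Å and ε = 0.0001 kcal/mol, entering 6 Å in Amber's Rmin/2 field.
3. Use ParmEd's changeLJPair to zero the dummy's terms with all other types. Otherwise it will repel the very tryptophan you want the probe to reach.
4. Once the peak is gone and the distribution settles near one, run ten 20 ns replicas, dropping the first half of each.
5. Cluster on cage side-chain RMSD, look for open cages among the minor clusters, and redock known ligands, aiming below 2 Å RMSD.

Put any remaining time into separate runs with neutral pyrimidine.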